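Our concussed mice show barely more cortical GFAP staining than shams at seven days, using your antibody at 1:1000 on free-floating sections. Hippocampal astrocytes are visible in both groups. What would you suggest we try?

Your cortex may simply have little gliosis, which is common after mild concussion. Visible hippocampal astrocytes show that the antibody works, so first examine the corpus callosum and optic tract in your existing sections, where the response is often stronger.

- If those are reactive, the cortical change is probably small or patchy. Measure percent area in matched sections beneath the impact, blinded and at fixed exposure.
- If hippocampal processes look faint, compare 1:500 with 1:1000 for 48 hours at 4°C in 0.3% Triton. For overfixed tissue, try citrate retrieval, pH 6, at 80°C for 30 minutes.
- If staining is crisp but nothing differs, check righting times and add Iba1.

Include a known injured section as a positive control. If only that responds, try a three-day timepoint or repeated impacts.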